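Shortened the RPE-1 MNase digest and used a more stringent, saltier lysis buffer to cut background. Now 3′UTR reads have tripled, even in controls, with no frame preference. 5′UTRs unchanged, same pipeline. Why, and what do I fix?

My best bet is that both changes made the digest milder. MNase can leave ribosome-associated 3′UTR fragments that tolerate high salt but are digested more readily than CDS footprints. Extra salt can therefore preserve them rather than wash them off, probably by slowing the enzyme, and a shorter digest adds to that while 5′UTRs barely change. The salt effect varies between labs, so confirm it in your cells.

Go back to your old buffer, typically 100 to 150 mM monovalent salt and 5 mM magnesium, and keep the lysate cold. Restore the original time, check that you have about 5 mM calcium, and retitrate MNase whenever you change the salt.

Your existing reads can help, though with MNase the lack of frame tells you little. Expect shortish fragments with density declining gradually past downstream stops, which argues against readthrough. Longer or odd-sized reads in isolated stacks suggest protein-bound or structured RNA, while normal lengths and a reduced stop codon peak could mean ribosomes sliding in high salt. To confirm, split one cell harvest and test old and new buffers at both digest times, then sequence shallowly. If longer digestion removes the excess in high salt, underdigestion is the likely cause.

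If background still bothers you under the old conditions, digest harder or switch to RNase I, which also gives better frame. You could also try collecting monosomes from a gradient or tightening the gel cut, changing one thing at a time. The current libraries are probably fine for CDS counts compared within this batch, but I wouldn't use them for readthrough or recycling.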